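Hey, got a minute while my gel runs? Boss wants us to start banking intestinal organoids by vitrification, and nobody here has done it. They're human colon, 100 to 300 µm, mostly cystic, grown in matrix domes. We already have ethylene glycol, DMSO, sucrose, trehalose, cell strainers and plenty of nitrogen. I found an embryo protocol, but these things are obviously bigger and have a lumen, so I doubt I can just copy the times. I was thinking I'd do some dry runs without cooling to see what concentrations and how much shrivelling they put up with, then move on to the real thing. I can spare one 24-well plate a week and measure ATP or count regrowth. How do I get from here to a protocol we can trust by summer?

Dry runs are the right start, but I'd break the organoids into 50 to 100 µm fragments first. That opens the lumen, which otherwise loads slowly and can hold ice, and a bank only needs pieces that regrow. Also slow-freeze backups now in 10% DMSO, which works well for colon organoids and gives you a benchmark.

Harvest two or three days after passage, remove the matrix cold, and coat your plastics with BSA. Start at room temperature with 7.5% ethylene glycol plus 7.5% DMSO for five minutes, then 15% of each plus 0.5 M sucrose for 60 seconds, all in HEPES-buffered medium with 1% BSA. Unload through 1 M sucrose at 37 °C for one minute, then 0.5 M for three and 0.25 M for three at room temperature, and wash. A 40 µm strainer makes transfers quick. Replate with 10 µM Y-27632 for two or three days.

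Spend two or three plates on dry runs, comparing five and ten minutes of equilibration with 30, 60 and 120 seconds in the final solution. In triplicate, with untreated and sucrose-only controls, that fills a plate. Aim for 80% of control regrowth at days five to seven, using ATP as a secondary readout. If sucrose alone hurts, soften the steps, and if only long exposures hurt, shorten or chill them.

Then spend a month cooling your best two conditions on small pieces of strainer mesh, blotted almost dry and plunged. Warm them straight into several millilitres of the 37 °C sucrose within a second, since slow warming is the classic failure. Whitening means ice, so reduce the liquid first, then try 20% of each cryoprotectant. If you need intact cysts, pick small ones and collapse them before loading.

Finally, validate three runs across two or three donors and a second operator, checking growth over three passages and differentiation markers. Store below minus 150 °C, and keep slow freezing for the bank if vitrification can't match it.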